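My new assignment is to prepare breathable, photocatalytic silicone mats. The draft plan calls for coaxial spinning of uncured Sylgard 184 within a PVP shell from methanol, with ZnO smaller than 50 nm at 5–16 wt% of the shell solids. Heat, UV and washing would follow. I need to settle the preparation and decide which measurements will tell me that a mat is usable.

The first thing I must change is the point at which ZnO enters. Across that whole range of shell loadings, the finished mat lets through next to no air. I would also pour much of the ZnO away with the rinses. Imaging before the wash would only reassure me falsely, since the fibers are smooth and unbeaded at that stage.

Putting particles onto cured, washed fibers keeps more of them on the mat. Some fusion still occurs, but airflow changes little in most cases. That is reason enough to reorder the work.

I'll spin with only PVP in the methanol and collect at 100 °C. The mat will stay at 100 °C for 24 more hours, then get three washes with 5 mL of ethanol apiece. For each 6 cm mat, I'll prepare 9.1 mL of ZnO in isopropanol at 0.108–0.35 mg/mL, nominally about 4–14 wt%. With the mat immersed, I'll run the 365 nm lamp at 5 mW/cm² for two hours.

Which concentration do I want? The bottom of the range leaves no viable bacteria under UV, but won't hasten dye breakdown. The top handles dye well, though airflow becomes less consistent and tensile strength falls below half that of a plain mat. I won't chase extra activity at 22 wt% or above, where the particles clump.

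Airflow comes before activity assays, and only fully washed samples count. One blank could mislead me, given how much plain mats scatter, so I'll make several. The 80–180 L/(m²·s) that commercial masks pass at 100 Pa gives me a reference. I'll measure particle filtration on its own.

Since the assignment doesn't specify the kind of activity, I'll cure and wash a particle-free batch, treat pieces at both ends of the bath range, and advance those that breathe adequately.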